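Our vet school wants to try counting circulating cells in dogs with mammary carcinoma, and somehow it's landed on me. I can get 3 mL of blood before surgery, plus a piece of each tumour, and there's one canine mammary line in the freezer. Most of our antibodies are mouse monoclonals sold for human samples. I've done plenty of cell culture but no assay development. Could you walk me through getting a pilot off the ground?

I'd start with red cell lysis, cytospins and keratin staining, and prove it on your cell line before using patients. Skipping enrichment is manageable with a scanner and avoids relying on human EpCAM capture.

1. Arrange ethics approval, owner consent and healthy dog blood.
2. Test antibodies on the line, tumour sections and dog leukocytes. Pan-keratin AE1/AE3 works in dogs, but buy a canine CD45 antibody, such as rat YKIX716.13, because human ones generally fail. Use unlabelled AE1/AE3 with a bright anti-mouse IgG1 secondary, since direct conjugates can miss keratin-poor cells even when your line stains well. Use cross-adsorbed secondaries, so the anti-mouse doesn't bind the rat CD45 antibody, and secondary-only controls.
3. Collect into EDTA, discarding the first 0.5 mL if possible to avoid skin cells. Within four hours, lyse with ammonium chloride and spin onto coated slides.
4. Fix in 4% paraformaldehyde for 10 minutes, permeabilise with 0.1% Triton and stain. Count intact, DAPI-positive, keratin-positive, CD45-negative cells.
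5. Spike 0, 20 and 100 cells into 3 mL of healthy blood, in triplicate. Aim for consistent recovery above 50%. Dye-labelling them separates cell loss from failed staining.
6. Run about ten patients and ten healthy dogs blind, staining each tumour to check it expresses your marker.

Each sample holds roughly 30 million leukocytes, which means dozens of cytospins. If you're counting by eye, use an 8 µm filter or CD45 bead depletion first, and recheck recovery. Expect some true zeros from only 3 mL.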